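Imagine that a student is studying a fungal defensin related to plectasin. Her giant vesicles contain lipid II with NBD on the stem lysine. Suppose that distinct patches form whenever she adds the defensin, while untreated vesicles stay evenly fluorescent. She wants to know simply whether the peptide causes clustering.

**When does this probe mislead?**

It gives a false negative with plectasin. An absence of patches therefore calls for a tail label and a check without dye.

**Does that concern apply to her?**

No, because she has patches that depend on the peptide. The proposed explanations, disrupted binding or assembly and dimmed fluorescence, would each remove patches. Neither would create them.

**What should she do next?**

Her images answer her question. She should keep the lysine probe, present treated and untreated vesicles together, and report that the defensin causes clustering.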